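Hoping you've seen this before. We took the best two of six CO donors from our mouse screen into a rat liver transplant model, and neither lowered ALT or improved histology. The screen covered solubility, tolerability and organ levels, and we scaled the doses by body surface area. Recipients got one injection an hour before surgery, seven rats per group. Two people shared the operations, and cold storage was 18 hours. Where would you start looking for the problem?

I'd start with who gets treated and when. Dosing only the recipient leaves the graft unprotected through 18 hours of cold storage, and a fast-releasing compound given an hour before surgery may be largely spent by reperfusion. Your screen showed delivery and tolerability in mice, but neither protection nor exposure in a rat graft.

Next is the dose, since surface area scaling doesn't guarantee matching CO levels. Give each compound to a few rats and measure carboxyhemoglobin and liver CO at about 15 minutes, 1 hour and your actual reperfusion interval. An early peak that disappears points to timing. Low levels throughout may mean too little dose or release, but endogenous tissue CO can hide an effective dose of a slow releaser, so don't escalate on that alone.

The model could also be hiding an effect. Plot your existing ALT values by surgeon and anhepatic time, since seven per group won't tolerate much variation. If controls show near-total necrosis, shorten storage, and if injury is mild, lengthen it.

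For the next attempt, I'd compare vehicle, recipient dosing just before reperfusion, and donor pretreatment plus compound in the preservation solution, after confirming it releases CO in the cold. Balance groups across surgeons, and measure ALT at 6 and 24 hours.

Include inhaled CO, around 250 ppm, as a positive control. If gas protects and your compounds don't, rescreen all six in cold-stored, isolated perfused livers before doing more transplants. Rank them on protection against their CO-depleted forms, since ranking on organ CO could have discarded an active compound.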